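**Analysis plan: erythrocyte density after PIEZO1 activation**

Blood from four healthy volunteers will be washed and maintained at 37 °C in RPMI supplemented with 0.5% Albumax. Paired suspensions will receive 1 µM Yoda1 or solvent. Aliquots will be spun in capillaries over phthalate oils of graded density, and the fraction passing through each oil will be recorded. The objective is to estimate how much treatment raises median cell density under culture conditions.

Red cells become denser when potassium loss outruns sodium gain and water follows. At this dose, that takes under half an hour in saline with 2 mM calcium, but roughly 6 hours to become measurable in RPMI/Albumax, whose lower calcium probably restrains the Gardos channel. A conventional one- or two-hour endpoint would therefore risk a false negative.

**Sampling.** Both arms will be measured at 0.5, 3, 6 and 24 hours. The last two times carry the main comparisons, and little separation is anticipated at the first two.

**Outcome.** Median density will be interpolated where half the cells sink. Treated minus solvent differences will be calculated within each donor and time.

**Validity.** Each donor's cells will also be dosed for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. Failure there will trigger reagent and assay checks. Late increases will be verified by pellet water content.

**Uncertainty.** Because the expected onset rests on limited evidence from other readouts, a pilot will bracket it and guide additional sampling.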